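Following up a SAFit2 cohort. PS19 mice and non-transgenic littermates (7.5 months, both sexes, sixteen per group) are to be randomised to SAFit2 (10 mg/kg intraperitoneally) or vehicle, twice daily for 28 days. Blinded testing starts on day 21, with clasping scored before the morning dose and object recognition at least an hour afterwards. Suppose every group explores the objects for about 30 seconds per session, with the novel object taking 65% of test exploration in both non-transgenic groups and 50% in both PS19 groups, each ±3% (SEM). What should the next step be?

Object recognition relies on mice preferring novelty, so 50% means no discrimination. Sedation or poor mobility could undermine the test, but all groups explore equally, and treated non-transgenic mice retain their 65% preference. The assay therefore works, detects the PS19 deficit and shows no rescue by SAFit2. The treatment difference in PS19 mice is zero, with a 95% confidence interval of roughly ±9 percentage points, excluding full 15-point recovery but allowing a modest benefit.

Record this as a negative result for this regimen. Next, complete dosing to day 28, analyse clasping and collect brains for drug levels and tau pathology, to decide whether earlier treatment is worth testing.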